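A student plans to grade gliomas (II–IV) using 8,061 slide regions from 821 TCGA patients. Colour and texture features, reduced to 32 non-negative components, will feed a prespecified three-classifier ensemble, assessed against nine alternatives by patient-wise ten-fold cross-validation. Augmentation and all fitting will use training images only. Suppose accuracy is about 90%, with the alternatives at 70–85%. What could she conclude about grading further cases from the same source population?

She could conclude that the ensemble should grade further cases from the same source population with about 90% accuracy, provided they are sampled and scored in the same way, and that it is likely to outperform the nine alternatives tested.

The estimate is credible because the assessment mimics grading a new patient. Splitting by patient keeps all of one person's regions together, so the classifier cannot score well by recognising tissue from a tumour it has already seen. Augmentation, the reduction to 32 components and classifier fitting all use training images only. The ensemble was also specified in advance, so its score is not inflated by picking a winner afterwards.

Could training on 90% of the patients and testing on small folds flatter the result? Each fold holds about 82 patients, so its accuracy could be several points high or low by chance. However, every patient is tested exactly once, and the overall figure rests on all 821. An easy fold simply leaves the difficult cases to be counted in other folds. Treating patients as the independent units, the standard error is roughly √(0.9 × 0.1 / 821), or one percentage point. That suggests a rough 95% interval of 88–92%, perhaps a little wider because the training sets overlap. Nor does the large training share inflate the estimate. Her final model would learn from all 821 patients, so models trained on about 739 will, if anything, slightly understate its performance.

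The alternatives are assessed by the same procedure and have the same amount of training data. Reshuffling the folds would probably move the overall scores by only a point or so, which is small beside the ensemble's lead of 5–20 points. She can reasonably train the ensemble on the full dataset and report about 90% as its expected accuracy in this population.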